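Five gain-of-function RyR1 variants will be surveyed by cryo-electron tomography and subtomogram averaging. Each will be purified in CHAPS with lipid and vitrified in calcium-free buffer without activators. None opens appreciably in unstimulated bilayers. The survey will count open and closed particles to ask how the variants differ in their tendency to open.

Tomography images the same solubilized material as single-particle work, so CHAPS with lipid may open sensitized variants despite their silence in bilayers. We will predict their order from recordings with 2 mM ATP at 40 nM free calcium, allowing for open majorities among strong responders. Wild type will be recorded, purified, frozen and processed identically, and all counts will be judged against it. Because this behavior is not established across mutations, we will check whether the two rankings agree. An open majority will not be taken to mean opening in resting muscle.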